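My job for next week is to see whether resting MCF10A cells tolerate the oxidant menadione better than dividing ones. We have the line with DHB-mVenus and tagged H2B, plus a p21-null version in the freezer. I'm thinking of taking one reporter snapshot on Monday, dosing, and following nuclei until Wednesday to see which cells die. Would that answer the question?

Monday's snapshot won't stay true. Oxidative stress quickly sends many cycling MCF10A cells into quiescence, so a tie between my groups could conceal protection.

I need the reporter's cytoplasmic/nuclear ratio every 12 minutes, from Sunday through Wednesday. Cyclers count as converted on dropping below 0.6 without mitosis, or when their daughters stay at 0.5 or lower from 3 hours after anaphase.

I'll compare survival separately for already quiescent, converted and still-cycling lineages, expecting the last to do worst. Today I'll thaw the p21-null cells, to run beside wild type with menadione and vehicle.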